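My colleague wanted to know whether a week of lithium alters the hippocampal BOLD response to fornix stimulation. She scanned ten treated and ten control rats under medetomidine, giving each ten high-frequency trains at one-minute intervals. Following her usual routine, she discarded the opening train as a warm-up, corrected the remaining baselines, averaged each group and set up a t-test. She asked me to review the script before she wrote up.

Identical trains leave these rats in two different states. In about half, the first hippocampal response stays elevated long after stimulation, probably reflecting afterdischarges, and late hippocampal responses are larger too. Her script discards the train that identifies the state while keeping its consequences, which baseline correction cannot remove. With ten rats per group, chance imbalance typically shifts the comparison by about a fifth of the gap between states.

She should restore the first train and inspect it blind to treatment, normalized to the initial baseline and without filtering away sustained signal. If recovery times form two clusters, she should label each session accordingly.

Next, she should compute 100 × (signal / baseline − 1) from the 12 seconds before each train, average trains five to ten per rat, and fit amplitude ~ lithium × state. The spread after train one should shrink, and conclusions should survive omitting borderline sessions.

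Lithium might itself change afterdischarge probability and bias this comparison, so class counts and her pooled test belong in the report. Supporting evidence is limited, and hippocampal recordings would verify the labels.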